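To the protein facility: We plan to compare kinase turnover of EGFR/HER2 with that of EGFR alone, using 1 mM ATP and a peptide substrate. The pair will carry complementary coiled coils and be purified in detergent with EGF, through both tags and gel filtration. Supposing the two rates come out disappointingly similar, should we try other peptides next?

Reply: Consider first that your sample is a single peak made from parts that can combine in more than one way. Whatever migrates with the intended product lends it its signal. On tubulin blots, for instance, an unidentified neighbouring protein stays modified and can make defective enzyme mutants appear competent.

Your neighbour would be the EGFR homodimer, which EGF promotes. You would partly be comparing EGFR with itself, shrinking any real difference.

Coiled coils and your three columns can leave roughly as many homodimers as heterodimers. We don't know why, and the little evidence available concerns kinase-deleted receptors. Before buying peptides, send us the assayed pool for quantitative mass spectrometry. An EGFR:HER2 molar ratio near 1 supports purity, whereas 3 implies half homodimer if only these dimers are present.

Next, substitute a flexible linker for EGFR's dimerization arm, precursor residues 266–281. Homodimers are disrupted, while HER2 still binds and is phosphorylated in cells. This should help expose a masked difference, but the variant is unproven in purified turnover assays, so send us that pool too before comparing rates.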